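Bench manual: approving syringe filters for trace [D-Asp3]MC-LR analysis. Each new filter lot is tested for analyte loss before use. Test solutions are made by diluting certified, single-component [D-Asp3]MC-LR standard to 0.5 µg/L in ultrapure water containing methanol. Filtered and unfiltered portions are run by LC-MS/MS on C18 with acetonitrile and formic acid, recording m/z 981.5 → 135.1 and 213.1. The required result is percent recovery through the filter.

The only microcystin added to these solutions is the authentic standard. Generic fragments can overstate [D-Asp3]MC-LR in extracts dominated by MC-LR, where accompanying isomers that lack an Adda backbone methyl may coelute with it. That case calls for the selective 539.3 and 375.2 ions. Here there is no excess MC-LR or biological extract to introduce those isomers, so the routine transitions are appropriate.

1. **Quantify on 981.5 → 135.1.** Its strong signal gives good precision at this low concentration.
2. **Check retention time and the 213.1 ratio against the calibrants.** These checks are sufficient for a known compound in clean solvent.
3. **Run a filtered solvent blank.** It reveals carryover or background leached from the filter.
4. **Analyze replicate filtered and unfiltered portions in matching vials and solvent.** This keeps losses to containers from being blamed on the membrane.
5. **Calculate recovery as 100 × mean filtered concentration ÷ mean unfiltered concentration.** Approve the lot if it meets the laboratory's acceptance range, and report the value as [D-Asp3]MC-LR recovery.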